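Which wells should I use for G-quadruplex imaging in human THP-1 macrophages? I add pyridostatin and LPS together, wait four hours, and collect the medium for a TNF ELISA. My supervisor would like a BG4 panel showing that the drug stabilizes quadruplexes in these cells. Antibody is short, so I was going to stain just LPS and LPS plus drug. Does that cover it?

Spend the antibody on drug versus vehicle, both without LPS, at your ELISA dose and timing. Simultaneous LPS can wipe out the BG4 increase even while pyridostatin suppresses cytokines, so your proposed pair risks a false negative.

Divide mean nuclear intensity with drug by that with vehicle in three independent experiments. Values reliably above one support stabilization, though they cannot tell you what controls TNF. The evidence for this interference comes from one mouse macrophage line, so pilot all four conditions when you can to learn whether THP-1 cells share it.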